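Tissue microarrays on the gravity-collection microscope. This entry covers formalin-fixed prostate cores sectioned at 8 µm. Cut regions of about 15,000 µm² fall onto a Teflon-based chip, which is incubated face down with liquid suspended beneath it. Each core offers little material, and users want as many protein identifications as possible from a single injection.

A droplet hanging from Teflon touches very little surface, so there is probably little protein loss for detergent to prevent.

1. **Use 13 µL of 25 mM TEAB without dodecyl maltoside (DDM).** Even the customary small dose tends to cost identifications. When cutting directly into buffer, use 15 µL and finish within 40 minutes to allow for evaporation.
2. Invert over a prechilled 96-well plate, where trapped vapour limits drying.
3. Reverse crosslinks on an open 90 °C block for 40 minutes, then cool for five.
4. Add 2.5 µL of 10 ng/µL trypsin/Lys-C and leave hanging for an hour at 37 °C. On-tip digestion can lose about half the identifications.
5. Stop digestion with 1 µL of 10% formic acid and load conditioned C18 tips at 800 × g for one minute.
6. Disable fixed cysteine alkylation, since nothing was alkylated.
7. Verify the detergent choice on spare cores, because laboratories disagree. Use five matched regions each with and without DDM, separate searches and blanks.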